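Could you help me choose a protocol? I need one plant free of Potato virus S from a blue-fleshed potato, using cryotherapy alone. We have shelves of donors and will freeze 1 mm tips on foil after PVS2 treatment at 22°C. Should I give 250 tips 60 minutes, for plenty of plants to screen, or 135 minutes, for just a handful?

Your choice turns on whether more survivors means more chances. In a treatment that purifies by killing cells, it may not, because conditions that spare the tissue probably spare its unwanted cells as well. At 60 minutes, infected cells beside the meristem probably survive the freeze, and you should expect over a hundred plants that still carry the virus.

Take the longer exposure, aiming for only 3–5% regrowth. The evidence is slim, but that is where clean plants appear. Very short exposures, moderately long ones and long ones without freezing all leave virus S behind. Pilot 120, 135 and 150 minutes, counting organized shoots, then run your 250 tips at the time that leaves a few percent. Test each plant by RT-qPCR at three months, and retest negatives after three more in the greenhouse.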